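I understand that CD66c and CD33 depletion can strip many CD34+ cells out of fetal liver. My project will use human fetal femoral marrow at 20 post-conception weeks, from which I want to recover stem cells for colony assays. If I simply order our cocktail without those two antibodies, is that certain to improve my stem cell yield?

Omitting them prevents any loss they would cause, but a higher yield is not guaranteed. The broad expression is established for second-trimester liver, and even there it may largely spare stem cells. Marrow needs its own check.

Stain undepleted marrow for the two markers in distinct colours, with fluorescence-minus-one controls. The share of live CD34+CD38−CD45RA−CD90+CD49f+ cells carrying either estimates what you stand to save. Reinstating the antibodies would require negligible loss in two donors and satisfactory recovery from a small test depletion, so order the cocktail without them.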